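**Choosing inactive controls**

Endosomes carrying the enzyme IRAP can almost disappear from dendritic cells after Sec22b knockdown, possibly through misrouting. The knockdown is intended only to stop deliveries from the endoplasmic reticulum. Because losing IRAP itself impairs antigen presentation, those deliveries may look more important than they are.

In the acid-sensing channel ASIC3, some mutations erase a drug's influence on the pH at which the channel becomes unresponsive. They seem to mark its binding site, but they shift that pH by themselves and may simply disrupt gating. Both tools disturb something that the interpretation assumes is intact.

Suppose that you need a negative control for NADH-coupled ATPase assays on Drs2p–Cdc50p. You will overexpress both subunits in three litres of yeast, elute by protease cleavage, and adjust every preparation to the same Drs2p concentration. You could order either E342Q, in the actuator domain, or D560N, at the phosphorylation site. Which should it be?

Either mutation is supposed to stop turnover while sparing everything else, yet one residue can support several functions. Here abundance is the thing taken for granted, as the endosomes and gating were. Concentrating a scarce mutant to match wild type would also concentrate background ATPases, and subtracting that control would understate the pump's activity. Left unconcentrated, it could lack contaminants that travel with the complex, causing the opposite error.

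Order E342Q, which is inactive and purifies at wild-type levels. D560N drastically reduces expression and recovery of both subunits, although the reason is unsettled.

1. Grow small E342Q and wild-type cultures together, and blot equal membrane protein for both subunits.
2. Purify, and compare eluates representing equal culture volumes. Loading equal Drs2p would conceal a deficit.
3. Confirm that E342Q fails to rescue a deletion strain.
4. Scale up, and assay with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present. Accept the control if it has a similar background to wild type and no stimulation.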